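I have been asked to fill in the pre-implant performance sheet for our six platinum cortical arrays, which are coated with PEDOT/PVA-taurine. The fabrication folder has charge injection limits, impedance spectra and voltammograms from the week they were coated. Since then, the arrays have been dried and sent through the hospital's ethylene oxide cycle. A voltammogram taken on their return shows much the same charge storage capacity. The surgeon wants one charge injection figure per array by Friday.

Most people would copy the fabrication figures across. But drying and ethylene oxide probably lowered the injection limit, even with storage capacity looking intact, so copying could overstate safe charge. Evidence is too thin for a correction factor.

I will fully rehydrate the aerated arrays in buffered saline and apply charge-balanced biphasic pulses of fixed width. I will raise the current until the end-of-cathodic-phase voltage, minus the access voltage, reaches −0.6 V against Ag/AgCl. That current times phase width, divided by geometric area and averaged across each array's sites, goes on the sheet.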